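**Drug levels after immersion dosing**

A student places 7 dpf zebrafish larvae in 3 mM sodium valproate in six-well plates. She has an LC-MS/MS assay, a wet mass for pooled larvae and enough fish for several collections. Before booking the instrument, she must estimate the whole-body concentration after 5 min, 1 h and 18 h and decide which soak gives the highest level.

Most people begin with C(t) = Css × (1 − exp(−kt)) and assume that the larvae approach the bath concentration by morning. However, Css equals the bath concentration multiplied by the ratio of the uptake and elimination rate constants. That ratio is small for mostly ionized valproate, and neither constant need stay fixed in an animal with a functioning liver and kidneys.

A better planning estimate is a rise and fall of about 1 : 3 : 1. Here that means roughly 25, 75 and 25 µM, or just 1–3% of the bath. Assuming steady accumulation can overstate the overnight value more than tenfold. The evidence is limited and varies among laboratories, so test the estimate as follows.

1. Collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, since the peak time is unknown. Pool at least six larvae per sample, and repeat on three days.
2. Wash every pool for 15 seconds in 1% bovine serum albumin. Include larvae that were only dipped and washed, because carryover of 1% of body volume can equal the signal.
3. Prepare standards in larval matrix representing 3–300 µM in tissue. Extract concentration equals tissue concentration × pooled mass / extract volume. Allow for the last sample being as dilute as the first.
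4. Calculate µM = (ng/g) / 144.2, taking density as 1 g/mL.
5. Plot the values, and fit a plateau only if one appears.
6. If levels drop, assay the final bath, measure its pH, score larval health and look for metabolites. Metabolism is an unproven explanation, and toxicity may contribute.

Other doses, media, ages and compounds need their own pilots. A neutral lipophilic compound may reach a much larger fraction of the bath and decline less. Whole-body values also do not establish brain exposure.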